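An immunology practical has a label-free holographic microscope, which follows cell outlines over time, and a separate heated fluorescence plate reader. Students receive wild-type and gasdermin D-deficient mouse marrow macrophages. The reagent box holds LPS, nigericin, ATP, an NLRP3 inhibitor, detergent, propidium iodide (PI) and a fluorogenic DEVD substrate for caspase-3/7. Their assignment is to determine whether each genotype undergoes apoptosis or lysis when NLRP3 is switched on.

**1. Which stimulus belongs on the microscope, and why?**

Use 5 mM ATP, following three hours in 100 ng/mL LPS. Nigericin is tempting because it avoids ATP's receptor-driven blebbing. However, it can swell deficient cells despite active apoptotic caspases, probably osmotically, so their outlines suggest the wrong death. Film from baseline, looking for shrinkage and fragmentation versus swelling.

**2. Can a bright DEVD well confirm apoptosis?**

It cannot, since pyroptosis also produces signal. The evidence lies in timing. Load parallel wells with substrate and 0.1 µg/mL PI two hours before ATP, then read every few minutes. Normalize PI to detergent-permeabilized wells of matching genotype and density. Expect DEVD to lead by roughly an hour in deficient cultures undergoing apoptosis, while wild-type curves rise together. These curves describe populations and cannot classify individual cells.

**3. What needs checking before the write-up?**

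Run ATP with the inhibitor to identify shape changes independent of NLRP3, and disregard passing blebs. Also film a nigericin well to see whether the distortion occurs in your cells, because findings differ among laboratories.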